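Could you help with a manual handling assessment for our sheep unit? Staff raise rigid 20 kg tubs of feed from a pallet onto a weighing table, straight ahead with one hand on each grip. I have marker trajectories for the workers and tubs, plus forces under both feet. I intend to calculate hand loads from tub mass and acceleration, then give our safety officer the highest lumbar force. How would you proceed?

Your calculation gives workers the whole tub while the pallet or table still bears part. In the opening and closing quarters of handling, expect peaks up to about a quarter too large, early at pickup and late at placement.

Inspect the vertical pelvis residual, your model's artificial balancing force. Its maximum should remain below 5% of peak net external force; an acceptable average proves little. Before sending the safety officer a number, repeat some lifts with force-sensing grips. Other groups' results vary, so this also tests whether your tubs are affected.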